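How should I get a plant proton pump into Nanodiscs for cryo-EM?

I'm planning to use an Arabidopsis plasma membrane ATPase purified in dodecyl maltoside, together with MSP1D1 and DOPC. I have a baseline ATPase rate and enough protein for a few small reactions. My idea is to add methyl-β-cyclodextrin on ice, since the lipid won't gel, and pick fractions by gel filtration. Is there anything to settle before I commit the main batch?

Best answer: Settle the assembly temperature. Cold can spoil assembly despite fluid lipid, as it does for empty discs when this cyclodextrin removes C12E8. That isn't established for your detergent or pump, so check.

Hold three 100 µl samples at 4, 20 and 30 °C, mix in the cyclodextrin, and give each 10 minutes. Look for the tallest, sharpest disc peak, and compare resolubilised ATPase activity with your baseline. Go with the coolest adequate condition if it matches the warm one or heat costs activity. Otherwise, make the batch at 30 °C.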